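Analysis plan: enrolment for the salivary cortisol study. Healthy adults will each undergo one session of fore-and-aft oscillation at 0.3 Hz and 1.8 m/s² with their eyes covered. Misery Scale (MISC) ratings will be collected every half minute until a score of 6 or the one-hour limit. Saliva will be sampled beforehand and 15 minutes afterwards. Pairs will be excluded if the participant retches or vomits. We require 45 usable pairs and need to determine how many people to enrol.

The customary calculation would add one or two spare participants, assuming that stopping at mild nausea prevents vomiting. However, the remaining scale points provide no dependable delay. Retching or vomiting can follow within 30 seconds, sometimes after a plateau, so exclusions could be substantial.

**Stopping decision.** We accept vomiting as an expected event because we wish to sample after nausea. If the ethics committee does not, motion will end at the first score of 5 or above, or 4 for greater caution. Neither alternative is validated or certain to prevent it. Participants will announce any change without waiting for a prompt.

**Enrolment.** We expect about nine in ten participants to reach 6, and will assume a per-session risk p of roughly 0.06–0.25. Enrolment is 45/(1 − p), giving 48 to 60 before other losses. We will enrol 60, with consent wording and cleaning provision based on 60 × 0.25 = 15 cases. Exclusions may remove the most susceptible people, which will limit interpretation of the cortisol results.

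**Trajectories.** Each participant's ratings will be fitted as MISC = a·t^b, where t is exposure time. Exponents above 1 will be classed as accelerating, without treating lower ones as safe. No forecast will justify further exposure, since standard fast-and-slow accumulation models tend towards a plateau and cannot anticipate abrupt worsening.

**Susceptibility.** Steadily rising responses will be summarised as final MISC divided by duration. Model fits through MISC 3 will help compare excluded and retained participants. Fits ending at 2 carry too little information to use.

**Verification.** The assumed risk has limited support, drawn largely from young men prone to sickness. An internal pilot will therefore record symptoms through recovery and tally events by participant and session. We will adjust enrolment or lower the threshold if necessary. An event-free pilot of n people will be read as compatible with a risk near 3/n.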